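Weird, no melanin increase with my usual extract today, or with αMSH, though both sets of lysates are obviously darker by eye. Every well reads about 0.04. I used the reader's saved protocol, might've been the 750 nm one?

Yes, the 750 nm protocol is the likely culprit. Melanin absorbs much less there, and 0.04 is about what an empty plate reads. Check the wavelength in the results file, then reread the same plate at 405 nm, or whichever wavelength you normally use. Melanin in NaOH keeps well enough that you shouldn't need to repeat the experiment, provided the wells haven't dried down.

If it still reads flat, check that the protocol is reading the wells you filled, and that the pigment is dissolved and made it into the plate. If it has settled in the tubes, heat the lysates in 1 M NaOH with 10% DMSO at 80 °C for an hour, mix and reload. A visibly brown well that still reads 0.04 at 405 nm points to the reader, so try another one.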